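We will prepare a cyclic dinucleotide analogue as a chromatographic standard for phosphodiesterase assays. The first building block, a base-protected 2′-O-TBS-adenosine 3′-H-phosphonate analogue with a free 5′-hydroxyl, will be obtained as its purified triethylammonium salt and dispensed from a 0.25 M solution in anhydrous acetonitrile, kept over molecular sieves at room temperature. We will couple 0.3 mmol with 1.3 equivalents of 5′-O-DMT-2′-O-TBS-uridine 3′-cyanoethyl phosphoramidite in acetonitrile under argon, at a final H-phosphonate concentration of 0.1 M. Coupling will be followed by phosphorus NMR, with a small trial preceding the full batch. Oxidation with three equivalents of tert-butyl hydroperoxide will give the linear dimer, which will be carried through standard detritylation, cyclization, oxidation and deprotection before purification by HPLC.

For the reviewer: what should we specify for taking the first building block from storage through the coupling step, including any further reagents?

The building block is a triethylammonium salt, which makes storage over molecular sieves a concern. Ordinary sieves are basic aluminosilicates containing exchangeable sodium or potassium. On standing, they can take up protons from triethylammonium and release metal ions, leaving free triethylamine and an H-phosphonate salt that is likely to be poorly soluble in acetonitrile. Material could then settle among the beads, so that the nominal 0.25 M stock delivers too little nucleotide, together with a base that inhibits coupling. I cannot predict the extent, but consider the risk substantial enough to avoid. Phosphorus NMR of the supernatant could still look clean, and an early trial might not represent an older stock.

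Silyl migration is less worrying, because the neighbouring 3′ oxygen is already substituted. The H-phosphonate monoester should also survive brief treatment with tert-butyl hydroperoxide, which oxidizes the phosphite triester much faster.

The other gap is that no activator is named. In one-flask versions of this chemistry, the acid used for detritylation and the pyridine used to quench it leave a pyridinium salt that promotes the next coupling. A purified building block brings none of that with it, and triethylammonium is too weak an acid to substitute effectively. Pyridinium trifluoroacetate should activate the hindered amidite while largely sparing the DMT and TBS groups.

I would therefore specify storage as the dry solid, cold and desiccated. On the day, dry 0.3 mmol by repeated evaporation from anhydrous acetonitrile and dissolve it to 1.2 mL under argon, without sieves. Add dry pyridinium trifluoroacetate, about 0.78 mmol or 150 mg, followed by 0.39 mmol of amidite in enough anhydrous acetonitrile to give 3.0 mL overall. In the planned trial, expect the amidite signals near 150 ppm to give way to phosphite signals near 140 ppm, with the H-phosphonate retained. Once coupling is complete, add the 0.9 mmol of hydroperoxide. With fresh solution and an explicit activator, I am fairly confident the coupling will work as intended.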